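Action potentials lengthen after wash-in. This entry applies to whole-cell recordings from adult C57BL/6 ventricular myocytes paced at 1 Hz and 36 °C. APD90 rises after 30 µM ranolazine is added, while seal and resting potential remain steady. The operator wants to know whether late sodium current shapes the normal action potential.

Reporting that late current plays no role would misread this response. At this concentration, ranolazine inhibits that current yet prolongs mouse APD90, presumably through other channels, even though IKr is minimal.

Switch to fresh cells and apply the more selective eleclazine at 10 µM. Expect shortening even in wild-type myocytes, which points to a role for basal late current. Express each APD90 change as a percentage of its own baseline. Because supporting data are few, confirm block under voltage clamp and exclude drift with equally long vehicle recordings.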